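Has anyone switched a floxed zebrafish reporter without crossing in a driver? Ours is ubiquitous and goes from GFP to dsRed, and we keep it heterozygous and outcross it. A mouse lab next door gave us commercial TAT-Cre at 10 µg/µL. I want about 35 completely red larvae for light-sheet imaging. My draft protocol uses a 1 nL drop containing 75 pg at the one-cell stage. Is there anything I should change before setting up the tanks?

Injected Cre protein is all the Cre that the embryo will ever have. An mRNA, by contrast, is translated many times, and that is probably why doses that sound normal for RNA are ten to twenty times too low for protein. Your 75 pg would leave you with green fish. Change it to 1 ng.

The response is steep. Half a nanogram gives mainly mosaics, while 1 ng fully converts most healthy carriers with little or no extra mortality. At 10 ng, expect only about half the embryos to be healthy. If you are unsure of your drop size, err towards 2 ng.

Here is how I would run the day.

1. Work out the loading concentration as ng wanted divided by nL injected, which gives µg/µL. Yours is 1 µg/µL.

2. Confirm the concentration on the vial, then add 2 µL of stock to 18 µL of ultrapure water. Make this fresh that morning and keep it on ice.

3. Collect 140 fertilised eggs, plus some for controls. Half will carry the reporter, and around two thirds of those 70 should be healthy and wholly red, which covers your 35.

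4. Place the drop inside the single cell. Do not count on the TAT tag to carry protein in from the space under the chorion.

5. Raise uninjected and mock-injected siblings alongside, and examine everything on day four. A larva passes only if its dsRed is even and its GFP is gone, because mosaics also glow red.

6. If you get healthy but mostly patchy fish, use twice as much next time. Cut back if death and malformation are clearly worse than in the controls.

The evidence for this dose is limited to one commercial lot and one reporter, and nobody can tell you from it exactly where toxicity starts. With spare eggs, run 0.5, 1, 2 and 5 ng side by side and keep whichever gives the most usable larvae.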